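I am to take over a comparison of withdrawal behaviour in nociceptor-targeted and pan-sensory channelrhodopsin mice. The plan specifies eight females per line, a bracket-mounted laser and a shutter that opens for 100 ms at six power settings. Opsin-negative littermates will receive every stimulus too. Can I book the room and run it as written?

Laser heating comes to mind first, but the littermates cover that. What bothers me is the shutter, because it makes every stimulus sudden. Probing at only one speed can hide differences that take time to develop.

For these mice, abrupt light synchronises the afferents, and latencies look fairly similar across lines. Given a slow rise, pan-sensory animals can scatter between prompt and late responses while nociceptor-targeted ones keep steady time. Nobody has established why, though inhibition by touch fibres might do it. As written, the plan would probably have me underreport the difference.

So I need control over the waveform before I book. I will keep the pulses and counterbalance them with seven or more linear 15 s ramps per mouse, cutting the light at withdrawal. A pilot will set one shared peak at which the faster line responds in 1–2 s. My spreadsheet will have two ramp columns for each animal, its median latency and its SD/mean, and I will compare the lines on both.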